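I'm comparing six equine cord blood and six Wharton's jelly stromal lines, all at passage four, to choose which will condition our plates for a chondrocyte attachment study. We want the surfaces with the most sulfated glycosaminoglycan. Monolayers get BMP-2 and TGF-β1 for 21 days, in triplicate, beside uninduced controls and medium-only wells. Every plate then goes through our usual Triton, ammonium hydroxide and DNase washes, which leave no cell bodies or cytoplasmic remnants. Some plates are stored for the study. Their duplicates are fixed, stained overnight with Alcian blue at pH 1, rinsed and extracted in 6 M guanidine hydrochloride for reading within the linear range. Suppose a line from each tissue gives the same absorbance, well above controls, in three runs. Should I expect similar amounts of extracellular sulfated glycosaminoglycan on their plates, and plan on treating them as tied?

It depends on what is left in the well to bind the dye. At pH 1, carboxyl groups are largely uncharged while sulfates stay negative, so hyaluronan, which Wharton's jelly cells can make in abundance, should contribute very little. In an intact monolayer, material inside the cells could make a poor depositor look like a good one. Your washes remove the cells and their remnants, and the DNase deals with the other major polyanion, so the signal should come from extracellular material.

Triton and ammonium hydroxide can also strip proteoglycan, and one line's matrix might lose more than the other's. That would matter if you were asking which line made more. But your chondrocytes will meet the washed surface, and the stained duplicates have been through the same washes, so any such loss is already counted. Nor should leftover detergent create a signal, because Triton is nonionic and offers the cationic dye no charge to bind.

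Could the match be an artefact of the reading? Anything deposited by the medium alone would show in your medium-only wells, and both lines are well above controls. Reading within the linear range excludes two different amounts hitting the same instrument ceiling, and agreement across three runs makes a chance match between very different surfaces unlikely.

Alcian blue does respond to charge, so somewhat less glycosaminoglycan with heavier sulfation could read the same as somewhat more with lighter sulfation. Extraction also averages over the well, hiding any patchiness. These are reasons the two matrices might not be identical or support identical attachment, but nothing here suggests a sulfation difference large enough to overturn a ranking by amount, and attachment is what your study will go on to measure.

So yes, I would expect similar amounts of extracellular sulfated glycosaminoglycan, and I am fairly confident of that to within your scatter between runs. The result applies to these two lines, since a claim about the tissues would rest on all twelve. Treat the pair as tied, without adding another assay.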